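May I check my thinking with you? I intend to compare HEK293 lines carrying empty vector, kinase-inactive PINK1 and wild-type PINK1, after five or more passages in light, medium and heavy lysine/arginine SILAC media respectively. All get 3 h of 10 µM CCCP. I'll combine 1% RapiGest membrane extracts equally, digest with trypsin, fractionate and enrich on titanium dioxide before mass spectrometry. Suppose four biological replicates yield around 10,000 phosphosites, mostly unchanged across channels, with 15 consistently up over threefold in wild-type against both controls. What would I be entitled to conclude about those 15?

I start from what SILAC was built on: dividing cultured cells that take lysine and arginine from their medium. HEK293 fits well. Could leftover light peptide still distort things? Assuming the usual dialysed serum, five doublings leave roughly 3% old protein, and five passages leave far less. Any residue would inflate the empty-vector channel and shrink the wild-type ratio. It couldn't create a threefold rise over the medium channel too. Arginine-to-proline conversion would likewise tend to lower the heavy signal.

Reading a phosphopeptide ratio as phosphorylation also assumes comparable amounts of its parent protein. Thousands of unchanged sites reassure me about mixing, but in a membrane extract an individual protein could be recruited or stabilized. I'd check unmodified peptides from the same proteins, particularly for any site on PINK1 itself.

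I think you could conclude that these 15 phosphopeptides increase in the membrane fraction of depolarized cells in a manner dependent on PINK1 kinase activity. Where parent protein is level and the site is confidently localized, that means increased phosphorylation at that site. They are strong candidate downstream targets, though showing direct phosphorylation needs a kinase assay, and showing induction by CCCP needs an untreated comparison.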